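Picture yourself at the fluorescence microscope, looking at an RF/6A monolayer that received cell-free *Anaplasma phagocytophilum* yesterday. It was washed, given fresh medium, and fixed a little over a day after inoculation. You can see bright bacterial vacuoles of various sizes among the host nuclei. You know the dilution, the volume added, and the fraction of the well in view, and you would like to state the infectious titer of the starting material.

These vacuoles do not merge, so each stands for one infectious unit, provided that none has emptied. Your slide no longer meets that condition. Exocytosis gets going at about eighteen hours and continues unevenly for many more. Some of the original vacuoles are gone, and some of those tiny spots are their descendants. On balance you lose, and by twenty-six hours you may see only about a quarter of the proper count. You cannot reliably calculate your way back.

So set up another plate, and at sixteen hours give every well 105 µM chloramphenicol. This halts the bacterial protein synthesis needed for exit. Keep the drug on, fix between twenty-four and twenty-six hours, and score vacuoles that stain with both DAPI and P44 antibody. Multiply your mean per field by the number of field areas in a well and by the fold dilution, then divide by the milliliters inoculated.

We know this clock for just one strain in these cells. If you change either, find the onset of release by moving hourly supernatants onto fresh cells, and treat about two hours sooner.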